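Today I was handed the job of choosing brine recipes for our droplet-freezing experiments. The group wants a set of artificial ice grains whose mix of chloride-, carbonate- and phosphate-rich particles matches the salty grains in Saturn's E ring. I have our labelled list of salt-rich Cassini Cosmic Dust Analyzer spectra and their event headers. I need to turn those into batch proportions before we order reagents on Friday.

I can't simply copy the list's proportions. Recordings started by arriving Na⁺ omit that line. Without it, phosphate grains apparently fail the salt-rich criteria, while chloride and carbonate grains pass on their clusters. I'll check the headers, and if phosphate concentrates in impact-triggered events, I'll set each proportion as impact-triggered subtype count over impact-triggered salt-rich count. Otherwise our phosphate batch could be nearly threefold too small. The evidence is sparse, so I'll also crop complete spectra just past Na⁺ and see which still qualify.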